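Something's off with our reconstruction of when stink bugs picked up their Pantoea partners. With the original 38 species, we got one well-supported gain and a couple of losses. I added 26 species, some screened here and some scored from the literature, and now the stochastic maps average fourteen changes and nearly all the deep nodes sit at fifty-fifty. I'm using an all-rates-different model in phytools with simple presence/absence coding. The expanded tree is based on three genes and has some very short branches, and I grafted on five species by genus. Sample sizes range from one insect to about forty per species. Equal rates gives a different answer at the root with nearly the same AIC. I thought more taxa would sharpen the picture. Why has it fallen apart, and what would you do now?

Most likely, false absences and very short branches are forcing rapid changes, inflating rates and erasing deep signal. I would check in this order:

- Recode poorly sampled negatives as unknown (0.5/0.5 in make.simmap). Check that literature positives represent midgut crypt symbionts, since Pantoea also occurs transiently.
- Drop the five grafts, then separately any conflicting sisters on tiny branches. A sharp fall in rates identifies the culprits.
- Prune the new tree to the original 38. If the old result doesn't return, suspect the tree.

Then map across dated trees, averaging over both models, since AIC cannot separate them. If many changes persist, they may be real, because stink bugs have repeatedly acquired and replaced Pantoea. Report the root as unresolved and use a symbiont phylogeny to test for independent origins.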